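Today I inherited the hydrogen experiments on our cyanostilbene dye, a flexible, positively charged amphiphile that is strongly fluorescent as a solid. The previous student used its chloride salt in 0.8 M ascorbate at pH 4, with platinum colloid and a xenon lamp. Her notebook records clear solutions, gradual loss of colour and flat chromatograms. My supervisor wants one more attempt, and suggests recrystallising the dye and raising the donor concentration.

More ascorbate could just keep the dye dissolved, and it needs to aggregate to react. The right counterion matters more than total salt, and chloride is a weak one. I will titrate sodium iodide into this exact medium, find where fluorescence yield levels off, confirm particles by microscopy and measure hydrogen there against an iodide-free vial. Platinum should tolerate it. I will precipitate the particles rapidly, since slowly grown, annealed crystals can be around ten times less productive. That estimate comes from another dye family, so I will also test a heated sample.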